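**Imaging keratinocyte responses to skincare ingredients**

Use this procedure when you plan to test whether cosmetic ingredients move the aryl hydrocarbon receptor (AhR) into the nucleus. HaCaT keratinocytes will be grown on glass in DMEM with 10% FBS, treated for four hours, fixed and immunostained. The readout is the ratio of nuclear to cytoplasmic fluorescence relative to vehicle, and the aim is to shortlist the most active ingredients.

1. **Check the medium before testing ingredients.** In a HepG2 AhR luciferase line, serum-free DMEM alone yields roughly 200–300 times the PBS signal, even after storage in darkness. Some or all of this is AhR activation, and 10% FBS dampens it by an unpredictable amount. Its size in keratinocyte imaging is unknown, but a receptor already activated in control cells could hide an ingredient's effect.

2. **Set up a four-hour comparison.** Use freshly added growth medium, calcium- and magnesium-free PBS, and 100% adult human serum. The last two lower the HepG2 reporter baseline, which makes them worth trying here.

3. **Run vehicle and a known agonist in triplicate in each fluid.** A low baseline is useful only if the cells can still respond.

4. **Inspect the cells before scoring them.** Keratinocytes can round up or detach without calcium and magnesium. Reject any condition in which you cannot outline the nucleus and cytoplasm, and image the rest with identical settings.

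5. **Repeat on another day.** One quiet baseline could simply reflect a run in which FBS suppressed the background well.

6. **Choose the fluid.** Keep the medium if, on both days, its vehicle ratio is near that in PBS or serum and the agonist produces a clear shift. Otherwise, choose the fluid with the largest repeatable fold response, since it leaves the most room to detect activity.

7. **Retest in a second fluid.** Reporter rankings in HepG2 can flip between PBS and serum, so check that your order holds. Anything weak in PBS should be tried in serum before it is dropped.

8. **Confirm by CYP1A1 mRNA.** Nuclear entry alone does not establish transcription. Include the known agonist to show that the transcript responds under your conditions, and shortlist the ingredients that lead in both fluids and in the mRNA assay.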